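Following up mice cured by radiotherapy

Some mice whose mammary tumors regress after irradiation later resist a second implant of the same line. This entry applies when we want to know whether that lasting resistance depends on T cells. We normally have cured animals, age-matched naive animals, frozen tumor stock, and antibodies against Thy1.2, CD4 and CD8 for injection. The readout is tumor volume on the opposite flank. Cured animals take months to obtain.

1. **Stain the tumor for every intended target before assigning mice.** Carcinomas can express Thy1, and lineage alone excludes none of these markers. An antibody that attacks the implant can keep it small after immunity has been removed, making T cells look unnecessary. Use each depleting clone on the actual stock, with Fc block, viability dye, isotype and a splenocyte positive control.

2. **Repeat on a tumor from an untreated mouse.** Expression may change in the animal. Gate out host cells, because infiltrating lymphocytes and some fibroblasts will stain.

3. **Compare antibody with isotype in naive mice.** Slower growth shows an effect unrelated to the earlier cure. Removing regulatory T cells can also cause this, but slowing that persists in hosts without T cells points toward the tumor. The size of such direct effects is poorly documented, so measure it in your line.

4. **If the tumor stains, change the design.** Knock out the target and confirm that the line still grows in naive mice, is resisted by cured mice, and no longer responds directly to antibody. Alternatively, transfer negatively selected T cells from cured or naive donors into fresh recipients. This tests sufficiency, while transfers with and without a subset test necessity. Validate either approach locally. Do not simply inject earlier, because antibody may remain at implantation.

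5. **If the tumor does not stain, deplete normally.** Give cured and naive mice antibody or isotype, and adjust dosing to measured depletion.

6. **Calculate the contribution.** Within each antibody condition, protection is mean log volume in naive mice minus that in cured mice. Subtract depleted protection from isotype protection, checking that depleted naive mice have tumors well above detection. This cannot reliably correct for direct killing, which alters the load that immunity faces.

7. **Report only what was resolved.** Unchanged or improved protection means an undetermined role unless direct action has been excluded.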